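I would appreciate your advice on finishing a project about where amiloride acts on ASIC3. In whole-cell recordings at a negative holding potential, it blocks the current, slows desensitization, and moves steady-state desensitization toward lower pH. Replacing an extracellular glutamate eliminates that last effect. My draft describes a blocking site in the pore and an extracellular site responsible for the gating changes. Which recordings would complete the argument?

The customary reasoning treats a mutation that removes an effect as a marker of the binding site. Its weakness is that the mutation may damage the gating process through which the effect appears. Compare your mutant with wild type without drug first. A displaced midpoint makes the lost response ambiguous.

Your priority is then to test each effect in wild type at −70 and +50 mV. Collect paired control and amiloride desensitization curves with matched calcium and pipette solutions, sampling every 0.05–0.1 pH units near the midpoint. Calculate the control-minus-drug midpoint at each voltage. Separately measure fractional block, the decay time constant, and the pH 7 to pH 6 current ratio.

Expect the midpoint shift to almost disappear as block weakens, while slower decay and the enhanced ratio remain. That pattern would link one of your gating effects to the pore.

Cross-check with the pore mutation G445C, which requires coexpression with wild type. A smaller shift with normal baseline gating supports a pore contribution, although it neither proves the site nor excludes others.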